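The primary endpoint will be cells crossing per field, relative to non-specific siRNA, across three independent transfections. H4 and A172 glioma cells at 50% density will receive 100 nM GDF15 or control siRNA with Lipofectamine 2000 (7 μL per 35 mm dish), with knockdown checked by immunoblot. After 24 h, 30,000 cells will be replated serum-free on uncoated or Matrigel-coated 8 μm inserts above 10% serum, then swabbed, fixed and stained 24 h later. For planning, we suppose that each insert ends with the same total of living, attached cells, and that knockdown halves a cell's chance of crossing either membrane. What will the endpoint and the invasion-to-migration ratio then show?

A transwell count reflects the number of living cells on the insert multiplied by each cell's chance of reaching the underside in the time allowed. Uncoated membranes measure migration towards serum, while coated membranes add the need to get through matrix. Dividing the coated count by the uncoated count therefore asks whether invasion has changed beyond any change in movement.

Cell death after GDF15 knockdown would also lower the counts, but to mimic a halving it would have to leave about half as many cells available to cross. Here every insert ends with the same total of living, attached cells, so cell loss does not explain the difference. The cells missing from the underside are alive on top of the membrane until they are swabbed away.

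The endpoint will therefore be about 0.5 relative to control siRNA, on both uncoated and coated inserts and in both H4 and A172, with some scatter between fields and transfections. For illustration, if controls gave 200 migrating and 80 invading cells per field, knockdown would give about 100 and 40. The invasion-to-migration ratio would be 0.4 in each case, or about 1 when normalised to control.

With knockdown confirmed by immunoblot, we will read this as a halving of migration that fully accounts for the halving of invasion. The unchanged ratio will indicate no additional defect in penetrating Matrigel.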